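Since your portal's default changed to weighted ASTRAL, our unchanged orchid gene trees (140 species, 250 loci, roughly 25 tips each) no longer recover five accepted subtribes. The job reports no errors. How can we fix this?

The likeliest cause is that each locus lacks about 82% of your species. Weighting usually helps, but with scattered gaps of roughly 80%, weighted ASTRAL can fall behind ASTRAL-III. That threshold is only a guide, so rerun the same gene trees with the previous program and version, probably ASTRAL-III, either through the portal or locally. That should restore your result while you check three possible causes, none of which need produce an error.

- The data may be too sparse for weighting to help. With evenly scattered gaps, about 80% of four-species combinations would appear in no gene tree, so a few heavily weighted loci may decide a placement. Better overlap, or removing the worst-sampled species, can help.
- The search may be getting stuck on such sparse loci, since weighted ASTRAL uses a different search from ASTRAL-III. Request more rounds (-R), try several seeds, and supply the old species tree as a guide.
- The weighting may be misreading your support values. Check whether the node labels run from 0 to 100 or 0 to 1, and set the portal's support type to match. Reduce paired labels such as 95/100 to one value, and make sure every tree has supports and branch lengths, since the default hybrid weighting uses both.

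Inspect the labels first, then score both species trees with the same weighted settings. If the old tree scores higher, the search failed. If the new one still wins after a thorough search, the weighting prefers it, and support-only and length-only runs will show which component is responsible.

Count loci per species too, because one wandering species can break up an otherwise sound subtribe. Try dropping those with fewer than about ten loci. If the conflicting branches have low posteriors, the subtribes are simply unresolved, whereas values above 0.95 justify checking the underlying loci for paralogs or mislabelled samples.

For the final tree, if your gaps are scattered, run Asteroid, which was designed for heavy missing data, and unweighted ASTER (the newer ASTRAL) alongside ASTRAL-III. Collapsing branches below 10% bootstrap for ASTRAL-III is optional. Its search can also miss good trees on very sparse data, so add Asteroid's splits (-e) if they disagree. If loci are instead confined to clades, try support-weighted ASTRID. Report any disagreement, and specify the program version in future jobs.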